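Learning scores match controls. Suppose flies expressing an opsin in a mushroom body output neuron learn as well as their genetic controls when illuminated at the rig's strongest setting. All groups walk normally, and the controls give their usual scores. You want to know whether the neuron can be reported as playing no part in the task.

**What it means.** The null applies to that light dose alone. In two output cell types, silencing or activation sometimes alters reversal learning under weak light with nothing detectable under the strongest. The reason is unknown, and noise around a modest, steady effect has not been excluded. Other cell types need their own check.

**What to do.** Repeat the experiment at three doses for each driver and opsin, with genetic controls at all three. Include a low dose and retain the highest, since some activation effects appear only there. Note irradiance at the animal, pulse pattern and duration, and check walking throughout.

**If one dose shows an effect.** Confirm it in new flies. Test the genotype-by-dose interaction before writing that one dose works better than another.

**If none does.** Verify that the opsin functions before calling the neuron dispensable, and publish the complete series.

**If you cannot run more flies.** Write that no effect was detected at the stated irradiance, and leave the neuron's role open.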